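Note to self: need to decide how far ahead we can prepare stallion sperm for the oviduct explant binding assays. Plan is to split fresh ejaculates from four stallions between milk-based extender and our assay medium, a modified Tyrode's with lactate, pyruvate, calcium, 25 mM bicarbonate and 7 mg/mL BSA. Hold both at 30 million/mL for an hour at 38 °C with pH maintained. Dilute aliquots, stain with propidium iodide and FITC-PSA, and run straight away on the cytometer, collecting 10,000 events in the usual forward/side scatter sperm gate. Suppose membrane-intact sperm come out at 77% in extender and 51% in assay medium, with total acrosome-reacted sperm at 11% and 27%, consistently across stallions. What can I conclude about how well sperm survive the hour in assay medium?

The apparent drop is 26 percentage points, but those percentages describe events inside a single-sperm scatter gate. They describe the whole tube only if live and dead sperm are equally likely to enter that gate in both media.

Bicarbonate, calcium and albumin at 38 °C promote capacitation-related surface changes, and stallion sperm in such conditions tend to agglutinate head to head. Milk extender discourages this. The cells that stick are mainly live and motile, and their clusters may survive dilution, then settle or fall outside the gate. Dead cells would be overrepresented among the remaining singles, and collecting a fixed 10,000 events would conceal the loss.

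Starting with 77 live and 23 dead sperm, hiding about 53 live ones in clusters gives 51% intact without any additional death. That is heavy agglutination, but plausible here. If reacted sperm are mostly dead, the same enrichment would raise 11% to about 23%, close to the observed 27%. The acrosome result therefore offers little independent support, and consistency across stallions would follow from either real damage or clumping.

Drifting pH is controlled, and immediate acquisition leaves little time for deterioration after staining. Unstained milk particles could inflate the extender value, but dilution and scatter gating should limit their contribution. Real death following capacitation remains possible, and these percentages cannot separate it from selective counting.

I cannot yet conclude that survival is worse in assay medium, only that fewer of its gated events are intact. Before setting a preparation time, I would repeat the hour's hold with one check, examining gently mixed, unfiltered, propidium-stained aliquots from both media by fluorescence microscopy and scoring sperm within clusters as well as free ones. I expect clusters of mostly intact sperm in assay medium, with overall survival above 51%. I am confident that the cytometry alone cannot settle this, and moderately confident that agglutination explains much of the gap.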